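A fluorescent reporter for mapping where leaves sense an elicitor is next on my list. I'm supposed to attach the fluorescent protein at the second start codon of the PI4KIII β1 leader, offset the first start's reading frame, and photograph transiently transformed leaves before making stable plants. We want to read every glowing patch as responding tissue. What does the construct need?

A quick set of photographs would count resting expression as an elicitor response. With only its frame offset, this leader gives visible fluorescence in agroinfiltrated Nicotiana benthamiana even without treatment. I need two further edits together, a strong Kozak context at the first start and a 15-nucleotide spacer before the second, with the leader otherwise complete. That removes the visible resting glow and still permits induction. Traces of protein can survive in transient assays, so I'll build the triple edit and rate its tightness in stable plants against mock-treated controls.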